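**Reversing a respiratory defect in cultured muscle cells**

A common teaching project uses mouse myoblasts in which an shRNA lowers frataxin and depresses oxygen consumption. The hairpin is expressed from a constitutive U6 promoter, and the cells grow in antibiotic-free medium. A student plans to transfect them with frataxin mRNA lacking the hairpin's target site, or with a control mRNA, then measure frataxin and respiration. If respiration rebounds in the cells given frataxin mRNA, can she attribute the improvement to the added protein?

A hasty verdict that recovery after frataxin knockdown is always ambiguous would throw away a sound result. That difficulty belongs to experiments in which knockdown is ended by withdrawing doxycycline. Adult mice treated that way can regain weight and motor performance while brain, heart and muscle remain severely deficient, and the drug disappears just as silencing lifts. Laboratories differ in what they find, so users of that design should check each affected tissue and restore the protein with the drug still present.

Here the hairpin is always on, and the medium contains no doxycycline. Nothing is withdrawn. The two sets of cultures differ only in the message they receive, so the usual rescue experiment answers the question.

1. Seed knockdown cells at equal density, together with cells carrying a non-targeting hairpin to define normal respiration. Leave cell-free wells for background correction.
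2. Assign knockdown wells to frataxin or control mRNA, spreading both treatments across the plate. Give the non-targeting cells control mRNA.
3. Transfect with equal amounts of RNA and reagent, and incubate all groups for the same period.
4. Harvest parallel wells for the planned frataxin blot.
5. Measure basal and maximal oxygen consumption, subtract non-mitochondrial consumption, and normalize to cell number.
6. Repeat with independent cultures on separate days. Average replicate wells within each run, and treat the run as the unit of analysis.
7. Calculate the fraction of the defect corrected as (R − K)/(N − K). Here R is respiration in knockdown cells given frataxin mRNA, K is that in knockdown cells given control mRNA, and N is that in non-targeting cells.

The student should report this fraction with its confidence interval and describe a clear gain over control mRNA as rescue by frataxin.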